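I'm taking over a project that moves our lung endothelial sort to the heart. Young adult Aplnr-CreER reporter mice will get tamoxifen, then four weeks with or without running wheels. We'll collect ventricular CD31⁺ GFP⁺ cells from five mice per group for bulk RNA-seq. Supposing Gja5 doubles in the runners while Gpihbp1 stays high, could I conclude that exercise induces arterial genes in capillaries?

I'd be inferring a change within cells from an average over everything that one driver marks. Where a small minority supplies most of a transcript, doubling that minority nearly doubles the signal, while the majority's markers barely move.

If runners yielded more labeled arterial cells, I'd get this very result with no induction in capillaries. For heart that's only a suspicion, since I can't borrow a labeling pattern from another organ.

My grounds come from lung, where Aplnr-CreER marks mainly general capillary (gCap) cells, yet about 4% of labeled cells sit in veins and arteries. The smallest vessels may escape that count, and labeled venules express Gpihbp1. Our lung sort is thus gCap-enriched, of unmeasured purity, and a claim like this would need extra gates, such as CD157⁻ Kit-high, validated by loss of arterial and venous transcripts.

For the heart, I'll stain sections from both groups to locate GFP and Gja5 by vessel type. If larger vessels are labeled, I'll validate cardiac gates or profile single cells. Until then, I could report only higher Gja5 in Aplnr-lineage endothelium.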